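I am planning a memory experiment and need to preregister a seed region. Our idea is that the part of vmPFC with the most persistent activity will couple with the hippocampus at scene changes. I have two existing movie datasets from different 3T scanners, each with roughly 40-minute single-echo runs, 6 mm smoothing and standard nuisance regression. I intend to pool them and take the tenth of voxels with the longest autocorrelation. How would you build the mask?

Keep the datasets apart, and adjust for signal quality before selecting anything. Your proposed rule could put the seed in the most artifact-prone tissue above the sinuses. In data processed like yours, noisy voxels can have longer autocorrelation even after motion regression, and signal quality may explain about half the spatial variance. Your later coupling analysis could then be tracking breathing or drift.

1. Make a temporal signal-to-noise (tSNR) map for each dataset, dividing each voxel's mean, saved before denoising, by its standard deviation over time.
2. Obtain voxel autocorrelations through about 100 seconds of lag, extending any that have not leveled off.
3. Model each as a·exp(−bt) + c and define persistence as T = ln[a/(0.1 − c)]/b. Fits with c ≥ 0.1 never reach the threshold, so flag them and do not count them as your slowest voxels.
4. Inspect T against tSNR. Not every group finds a negative relationship, so this plot tells you how exposed your selection is.
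5. Within each dataset, fit T = α + β·tSNR and subtract the prediction from T.
6. Correlate the two residual maps. If they agree, choose the highest residuals in one, verify that they are also high in the other, and use that territory as your seed. If they disagree, preregister an anatomical seed instead. This decision matters more than your percentile cutoff.
7. Check that the seed's median exceeds that of primary visual cortex in the same people, including among voxels of comparable tSNR.
8. See whether the mask stays put with other thresholds, less smoothing and stronger filtering, allowing for filtering's removal of slow neural signal.

Avoid defining the mask by a cutoff in seconds, which may transfer badly between scanners. Describe it as reproducibly slow after tSNR adjustment, since artifacts tied to anatomy could still pass these checks.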